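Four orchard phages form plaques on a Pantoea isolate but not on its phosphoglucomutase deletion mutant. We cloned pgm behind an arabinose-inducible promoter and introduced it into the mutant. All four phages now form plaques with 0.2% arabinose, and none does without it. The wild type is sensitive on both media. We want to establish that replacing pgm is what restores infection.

The usual comparison sets induced cells against uninduced cells, but it changes gene expression and sugar supply together. The sensitive wild type cannot separate these, because it has no defect for arabinose to suppress.

Define E as the titer on a strain divided by the wild-type titer on the same medium. Measure it by dilution series for the complemented mutant (C) and the empty-vector mutant (V), with and without arabinose. Then:

E(C, induced) / E(V, uninduced) = [E(V, induced) / E(V, uninduced)] × [E(C, induced) / E(V, induced)].

The first factor is the sugar's effect, and only the second belongs to pgm. Where no plaques appear, use the detection limit and report a bound. Without V on arabinose, neither factor is known.

A second factor well above one supports complementation. If both strains are equally sensitive, retest with a native promoter. Calculate this for each phage, since responses can differ.

You cannot assume the first factor equals one because arabinose has no mapped bypass or restores no measurable polysaccharide. Traces of receptor may permit plaques. Evidence across species is thin, so measure it in your isolate.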